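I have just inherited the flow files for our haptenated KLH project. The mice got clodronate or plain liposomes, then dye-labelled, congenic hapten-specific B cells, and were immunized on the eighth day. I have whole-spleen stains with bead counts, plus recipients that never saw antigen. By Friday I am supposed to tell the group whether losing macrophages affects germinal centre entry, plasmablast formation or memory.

A spleen can remain profoundly short of B cells well over a week after clodronate. Every donor count could therefore be low even if priming worked. I need one plot showing total B cells and, if they dropped, another showing 100 × each donor subset's events ÷ that spleen's B cell events. The second addresses Friday's question.

I shouldn't assume this applies here, given thin evidence and mixed reports from other labs. I'll check that my antigen-free recipients have matching donor frequencies. If their donor numbers match instead, dividing would mislead me and I'll keep counts.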